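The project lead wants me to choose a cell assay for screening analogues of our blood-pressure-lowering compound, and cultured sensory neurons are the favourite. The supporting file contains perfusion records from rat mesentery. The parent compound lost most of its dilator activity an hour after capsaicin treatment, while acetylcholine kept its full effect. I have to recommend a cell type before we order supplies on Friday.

I could be choosing the wrong cell. CGRP released by capsaicin can nearly extinguish endothelial nitric oxide (NO) output, while prostanoids preserve acetylcholine relaxation. Only one laboratory's evidence shows this, so I'll check acetylcholine after capsaicin under 10 µM indomethacin and 70 mM KCl, which isolates NO.

I'll also repeat our compound's capsaicin-versus-vehicle comparison at matched phenylephrine tone, with indomethacin and at least 45 minutes of 100 µM nitro-L-arginine. A persisting difference supports screening neurons. Without one, endothelial cells remain candidates, although nerves could act through NO. The order must wait.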